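Where a secreted protein shows up after an endocytosis block can depend on how it was expressed. In Drosophila wing discs, constitutively expressed, cholesterol-modified Hedgehog-GFP builds up to varying degrees on the basal membranes of receiving cells after an eight-hour Dynamin block, and also forms more apical puncta. When expression starts together with the block, the protein still reaches those cells, but it is mainly punctate, with no visible basal membrane buildup at 8 or 24 hours. Be alert whenever you use a block on constitutively expressing tissue to predict where newly made protein will be. You could image only the basal surface, miss the puncta above it, and underestimate how much arrived. One possible explanation is that the basal buildup consists of preexisting or overexpressed protein. Alternatively, new protein could reach basal membranes but be too faint to see.

1. To follow new protein, start expression and the block together. A workable design combines Gal80ts-controlled expression with shibire-ts1, shifting larvae from 18°C to 32°C for 8 or 24 hours. Supply wild-type Dynamin and a fluorescent marker in producing cells. This avoids a preexisting tagged gradient, though it is not known to reflect endogenous protein better.
2. Include uninduced and unblocked controls.
3. Collect stacks through the full tissue depth, about every 0.5 µm, before choosing planes to display. Expect induced Hedgehog puncta at both apical and basolateral levels. They look biased toward the apical side, although that is only a visual impression.
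4. Check whether expression history matters in your system. Image several constitutive and newly induced samples after the same block, with identical settings, and compare their basal membrane signal.

The mismatch is known for basal membrane buildup of cholesterol-modified Hedgehog-GFP under the block. Without the block, constitutive and induced expression give puncta at broadly similar depths. Induced Hedgehog-GFP lacking cholesterol behaves differently under the block, collecting mainly along apical surfaces and in the lumen. For other proteins, tissues or blocking methods, run the comparison before letting one expression scheme stand in for the other. If your question is where new protein goes during a block, induce it with the block and image the full depth.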